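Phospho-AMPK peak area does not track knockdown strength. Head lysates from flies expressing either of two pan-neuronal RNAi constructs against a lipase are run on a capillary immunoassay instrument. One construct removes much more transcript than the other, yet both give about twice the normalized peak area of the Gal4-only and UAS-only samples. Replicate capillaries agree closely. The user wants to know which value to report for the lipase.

Attribute neither value to the lipase yet. Even a targetless hairpin, driven in neurons, can increase head phospho-AMPK some two- to threefold. Parental samples miss this effect, and both constructs can share it.

Repeat the run with co-reared flies carrying the same driver and a matched luciferase hairpin. Divide each knockdown's normalized area by that control's, and report the ratio with its confidence interval. A ratio near one provides no evidence of a lipase effect. The artifact is sparsely documented, so measure it locally by comparing luciferase-hairpin flies with Gal4-only flies.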